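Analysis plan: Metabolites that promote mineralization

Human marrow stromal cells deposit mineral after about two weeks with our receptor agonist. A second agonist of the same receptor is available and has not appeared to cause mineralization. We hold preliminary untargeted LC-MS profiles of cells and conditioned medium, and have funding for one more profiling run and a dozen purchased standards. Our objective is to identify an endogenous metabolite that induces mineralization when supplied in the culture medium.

A quick list of the greatest cellular increases would mistake strong drug responses for relevant ones. It would also lose any signal that leaves the cells and becomes too dilute for automatic peak detection. We will therefore rank by specificity to mineralization, regardless of direction.

1. We will confirm that the second agonist engages the receptor without inducing mineral. If it never reaches the receptor, the comparison will mislead.

2. A pilot expression time course will identify a sampling point before the phenotype develops. Cells and medium from baseline, vehicle, active agonist and inactive agonist groups will be profiled together, with six replicates each.

3. We will remove medium ingredients and changes shared with vehicle, retaining significant increases and decreases alike.

4. ANOVA followed by Tukey's test will set the main ranking. Tier one will contain metabolites for which the active agonist differs from both controls while the inactive agonist resembles vehicle. Other differences between the agonists will form tier two, and shared responses tier three.

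5. Every candidate will be integrated in the raw medium data by mass and retention time, with no intensity threshold. Those rising in medium will be promoted even if they fall in cells. Undetectable candidates will remain eligible.

6. We will test the exact leading molecules across doses for mineral staining and viability. Class representatives will be used only at lower ranks, because close relatives can differ entirely in activity.

7. Hits will be compared with structural neighbors and breakdown products. To separate production from depletion, we will measure the biosynthetic enzyme and trace each labeled building block, since a large endogenous pool can hide one label. We will exclude membrane leakage before inferring secretion.

The evidence behind this strategy is narrow. Many decreases may reflect consumption or reduced synthesis, so steps 6 and 7 will determine what we claim.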